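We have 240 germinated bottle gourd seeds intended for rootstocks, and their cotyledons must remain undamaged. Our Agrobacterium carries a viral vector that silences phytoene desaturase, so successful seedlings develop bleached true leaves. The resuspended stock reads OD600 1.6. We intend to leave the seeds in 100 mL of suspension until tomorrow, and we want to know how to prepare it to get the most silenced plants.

Most people would try OD600 1.0, as for leaves. However, usable yield equals the fraction surviving multiplied by the fraction of survivors silenced. Too few bacteria limit delivery, while prolonged exposure to too many also reduces silencing, possibly through stress or defences. Yield therefore has a peak. In bottle gourd it lies near 0.4, and using 1.0 can forfeit roughly three quarters of it.

Dilution conserves cells, so stock volume = 100 × 0.4 / 1.6 = 25 mL. Add 75 mL of buffer and simply soak for one day. Evidence for the peak's position is thin, so check 0.2–1.0 in your cultivar.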